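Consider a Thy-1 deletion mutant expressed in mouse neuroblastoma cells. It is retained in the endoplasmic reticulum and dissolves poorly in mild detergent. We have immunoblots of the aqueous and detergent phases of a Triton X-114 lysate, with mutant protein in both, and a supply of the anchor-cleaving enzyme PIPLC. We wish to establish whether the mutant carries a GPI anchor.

Partitioning depends on exposed lipid. The aqueous signal is therefore the sum of unanchored protein and anchored protein whose lipid is inaccessible, as it probably is within aggregates. To remove the second term, we must denature before discarding any phase.

Equal 120 µL volumes of lysate (2% Triton X-114) and 6 M guanidine hydrochloride give 3 M. Allow 45 minutes at room temperature. Adding 150 µL of 2% detergent and 1,000 µL of 0.1% detergent gives 3 × 240/1,390, or about 0.5 M.

PIPLC can still fail at that concentration, again mimicking an absent anchor. However, separation at 37°C collects the protein in about 50 µL, while most guanidine leaves with the aqueous layer. Adding 550 µL of cold 0.1% detergent yields 0.5 × 50/600, or about 0.04 M.

Because transmembrane proteins also favor detergent, we finally compare tubes with and without 8 U PIPLC after 2.5 hours at room temperature and another separation. Enzyme-dependent depletion of the detergent phase indicates an anchor, without measuring the anchored fraction. The enzyme's exact guanidine tolerance is unknown, so verify that an endogenous anchored protein shifts too.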